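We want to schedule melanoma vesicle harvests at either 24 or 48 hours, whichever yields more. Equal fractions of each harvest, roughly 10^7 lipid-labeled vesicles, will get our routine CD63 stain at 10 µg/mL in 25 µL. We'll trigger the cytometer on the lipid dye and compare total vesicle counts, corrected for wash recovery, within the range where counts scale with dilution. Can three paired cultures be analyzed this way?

The usual concern is that several vesicles will pass as one event, but working where counts follow dilution addresses that.

Your compact staining reaction is the kind in which one target can go underlabeled despite ample antibody. For reasons still unknown, CD63 positivity in 25 µL can be about a quarter of that in 100 µL, whereas CD81 and CD9 don't shift. Doubling the antibody may not fix it, so anyone measuring marker percentages must test volume and input for each.

That undercount may well occur in your tubes. To mislead you, though, it would have to enter the yield calculation, and a vesicle missed by the antibody still triggers on its lipid dye. Keep the stain as planned, calculate the 48-to-24-hour ratio of total counts for each culture, and choose the harvest time from those ratios and their spread.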